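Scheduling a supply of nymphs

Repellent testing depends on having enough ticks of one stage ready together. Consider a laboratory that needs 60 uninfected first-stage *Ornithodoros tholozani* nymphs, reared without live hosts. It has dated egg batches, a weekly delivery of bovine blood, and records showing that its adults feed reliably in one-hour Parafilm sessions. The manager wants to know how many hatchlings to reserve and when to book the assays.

Both answers depend on the larval meal. Adult feeding records cannot predict it, because the larvae seem too small to attach to a membrane. A schedule built on Parafilm sessions may deliver hardly any nymphs. Plan to submerge the larvae in blood overnight, and estimate the yield from a small first batch.

1. Store hatchlings at 25°C and 80% relative humidity in darkness. Schedule feeding for days 14–32 after hatching.
2. Reserve heparinized bovine blood that is PCR-negative for *Borrelia* and will be at most seven days old when used.
3. Prepare a few 1.5 mL conical tubes, each with five larvae placed directly in 100 µL of blood. Incubate them overnight in a water bath at 35°C. Log the hours, as no best duration is established.
4. Remove the blood, give three washes of phosphate-buffered saline, and dry the larvae on tissue.
5. Return engorged larvae to storage conditions, one per tube, under lids with two holes covered on the inside by breathable tape. Offer unfed larvae another meal seven days later.
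6. Record deaths among all larvae exposed. Calculate E, the fraction of exposed larvae that engorge, and M, the fraction of engorged larvae that moult. Note the time to moulting.
7. Once nymphs appear, scale up using: larvae required = nymphs required ÷ (E × M).

For a provisional budget, allow for only a third to a half of the larvae becoming nymphs. That means reserving 120–180 larvae and 24–36 feeding tubes. Expand by adding tubes, since larger groups are unvalidated, as are younger larvae and shorter immersions.

Set the assay date by adding the age at feeding and the observed moulting interval to the hatch date. Keep spare stock, because a full life cycle takes roughly 8–18 months. Finally, rear all assay groups alike and report the method, since its effects on later behaviour are unknown.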